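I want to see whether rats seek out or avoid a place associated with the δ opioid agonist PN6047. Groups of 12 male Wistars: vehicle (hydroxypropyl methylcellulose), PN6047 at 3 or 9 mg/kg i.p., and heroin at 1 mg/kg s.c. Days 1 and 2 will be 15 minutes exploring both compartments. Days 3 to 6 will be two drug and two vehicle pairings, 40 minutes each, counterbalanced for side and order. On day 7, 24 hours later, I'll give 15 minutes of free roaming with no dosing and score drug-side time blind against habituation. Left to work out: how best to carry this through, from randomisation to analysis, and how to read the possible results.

Place conditioning measures a learned association between a compartment and a drug's effects. Sedation or stimulation could distort exploration, but testing is drug-free, 24 hours after the last session, when acute motor effects should have passed. Rats are also confined for equal times during pairings, so altered activity is unlikely to create a preference.

Randomise the 48 rats with treatments spread across cages, balancing baseline preference, side and order. Use day 2 as baseline and fix exclusions beforehand, such as over 80% of time on one side. Assign vehicle rats a nominal drug side, keep dosing-to-placement intervals constant, clean between animals and score coded videos.

Calculate each rat's test minus baseline drug-side time. Run a one-way ANOVA with Dunnett's comparisons against vehicle, and report confidence intervals.

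Heroin should increase drug-side time. For PN6047, an increase over vehicle indicates reward and a decrease indicates aversion. No shift, with heroin positive, means no detectable preference or aversion at these doses after two pairings. If heroin fails too, a PN6047 null is uninformative.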